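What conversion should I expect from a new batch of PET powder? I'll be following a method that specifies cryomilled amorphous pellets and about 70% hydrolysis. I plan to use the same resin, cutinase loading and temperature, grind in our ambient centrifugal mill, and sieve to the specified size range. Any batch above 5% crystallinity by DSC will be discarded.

Best answer: Most people would ask about particle size, but sieving to the same range largely deals with that.

What stands out is that you're changing the processing while relying on one number to show equivalence. Solids with equal crystal content can still differ in how freely their remaining chains move, and so in how easily they react.

Grinding can shift PET from its mobile amorphous state into a rigid amorphous state that is harder to hydrolyze, probably because of frictional heat. Your 5% limit won't catch this, so be prepared to fall short of 70% with a perfectly good enzyme. Conversion might be roughly halved, though the evidence for that size is thin and may partly reflect particle size.

Freeze the pellets in liquid nitrogen, keep them cold as you grind, and get more out of your DSC. On calibrated first heatings of powder and unground pellets, extend the baselines on either side of the glass transition to its midpoint. Divide their separation in W/g by the heating rate in K/s, and then by 0.405 J/(g·K). That is the mobile fraction, and the rigid fraction is one minus that minus crystallinity. Use the batch only when all three agree with the pellets.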